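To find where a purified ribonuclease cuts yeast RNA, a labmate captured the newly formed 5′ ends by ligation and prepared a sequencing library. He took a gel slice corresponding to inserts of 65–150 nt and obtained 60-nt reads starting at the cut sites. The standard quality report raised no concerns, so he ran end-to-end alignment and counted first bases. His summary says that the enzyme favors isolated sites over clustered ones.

A gel slice enriches for a size range but sets no firm lower limit. As many as half or so of the reads may run into 3′ adapter, and a default quality report can overlook a custom one. Closely spaced cuts produce short fragments, exactly those his alignment would reject. The apparent preference could therefore come from the analysis.

He should search explicitly for his adapter and plot its starting position, then trim it and realign everything with 5′ ends intact. Reads that still fail should lose one 3′ base at a time until they match exactly. Random hits number about 2G/4^k for genome size G and prefix length k, so 16 nt is a reasonable initial minimum for yeast.

Next he should recount cuts by strand and insert length, accepting an insert as short only where adapter follows it. Other rescued prefixes belong in their own column. If clustered sites emerge among the short inserts, the summary needs revising. Their absence would be less conclusive, since fragments that the gel did remove cannot be recovered computationally.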